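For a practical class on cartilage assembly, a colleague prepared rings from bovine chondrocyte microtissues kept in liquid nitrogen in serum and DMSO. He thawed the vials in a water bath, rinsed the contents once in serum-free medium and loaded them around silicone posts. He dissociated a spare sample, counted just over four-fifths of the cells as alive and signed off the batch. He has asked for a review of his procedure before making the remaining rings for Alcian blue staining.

A whole-microtissue viability count mostly describes the interior, whereas fusion depends on the surface. A sphere 300 µm wide can lose its outer 10 µm and still score (140/150)³, or about 81%. Dissociation erases the positional information needed to tell.

The serum-free rinse makes this a real concern. It strips away protein along with DMSO, which can kill exposed cells, presumably by oncotic shock. His rings could retain weakly stained, glycosaminoglycan-poor boundaries.

He should start with new vials, thawed at 37 °C, and use warm solutions throughout. Each 1 mL goes first into 10 mL of DMSO-free medium with 90% serum. Five minutes at 50% serum and another five at 10% should precede washing and resuspension in serum-free chondrogenic medium. The rings should fuse at 2% oxygen.

This advice rests on sparse in vitro evidence and needs confirming in his material. He should image intact microtissues by confocal live/dead staining, including ethanol-killed ones, then compare fourteen-day boundaries and blue area across matched rings made by his rinse, by graded washing and without freezing.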